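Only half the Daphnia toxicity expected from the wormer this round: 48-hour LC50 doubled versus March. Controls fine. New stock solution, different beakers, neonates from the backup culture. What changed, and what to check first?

I'd suspect the new stock first, then the beakers, then the backup culture. However, a twofold shift is within the ordinary variation between Daphnia tests, so compare the confidence limits before chasing it far. With twofold spacing it is only one dilution step, and healthy controls tell you nothing about whether the dose was right.

Start with the stock records, checking the weighing, purity, salt or formulation strength, and dilution arithmetic against March. Look for undissolved material too. Many wormers, particularly avermectins and benzimidazoles, dissolve poorly in water and can precipitate on dilution. Remake the stock from a fresh weighing, protect it from light, and keep solvent equal in all vessels at no more than 0.1 mL per litre.

The beakers become the leading suspect if you changed from glass to plastic, especially with something as sticky as ivermectin. Adsorption could easily halve the exposure. Go back to clean glass with the March fill volume, prepare solutions just before use, and consider renewing them at 24 hours.

The backup animals could be less sensitive because of clone, feeding or age. Use neonates under 24 hours old, avoid first broods, and carry over as little algae as possible, since it binds hydrophobic drugs. A potassium dichromate reference test is a useful check: for Daphnia magna, the 24-hour EC50 should be about 0.6 to 2.1 mg/L. Passing doesn't exclude a difference specific to your wormer.

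To settle it in one run, test the current setup alongside three versions, each changing one thing: remade stock, the March beakers, or the main culture if available. Use five concentrations spanning both LC50s, with four groups of five neonates each, and match the March water, temperature and scoring rule. Whichever change restores the toxicity is your likely cause. Save water samples at 0 and 48 hours for analysis if you can. Low starting concentrations implicate preparation, while a decline points to adsorption or breakdown. If everything agrees, report both runs, as March may have been the unusual one.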